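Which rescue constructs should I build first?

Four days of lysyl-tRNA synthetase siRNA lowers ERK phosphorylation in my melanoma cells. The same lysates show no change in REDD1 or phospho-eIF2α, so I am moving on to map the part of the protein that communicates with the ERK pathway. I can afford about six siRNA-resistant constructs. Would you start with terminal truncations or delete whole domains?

Blots like yours can come from cells translating normally or from cells making only a third as much protein. Phospho-eIF2α reports just one inhibitory route, and REDD1 abundance reflects production and decay, which can both adapt over days. Your map might therefore just identify the domains needed to charge tRNA.

Before cloning, compare radiolabeled amino acid incorporation in depleted and control cells on day four. If it drops, match that drop for four days with cycloheximide, then confirm with lactimidomycin. If phospho-ERK over total ERK falls too, there may be no signaling domain to find.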